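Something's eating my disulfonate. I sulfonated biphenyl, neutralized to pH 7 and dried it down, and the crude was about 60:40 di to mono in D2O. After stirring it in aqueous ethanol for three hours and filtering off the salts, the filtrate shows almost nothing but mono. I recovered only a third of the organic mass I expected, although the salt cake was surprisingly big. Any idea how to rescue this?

Your disulfonate is almost certainly in the salt cake, so don't throw that away. Biphenyldisulfonate salts are much less soluble in aqueous ethanol than the mono, so it would have stayed behind with the inorganic sulfate. That explains both the missing mass and the oversized cake, and desulfonation isn't plausible at pH 7.

To confirm, take about 20 mg of well-mixed, dried cake up in D2O and run an NMR. The 4,4'-disulfonate gives two apparent aromatic doublets, and a weighed internal standard such as sodium acetate will tell you how much you have.

Assuming these are sodium salts, dissolve the cake in the minimum of hot water and cool slowly. Collect the first crop at about 35 to 40 °C, since sodium sulfate solubility falls steeply below 32 °C and its decahydrate can swamp your product. Rinse sparingly with water and keep all the liquors. Check purity by quantitative NMR, as sulfate is invisible in the spectrum.

If too much sulfate remains, pass an aqueous solution through acid-form cation exchange resin, add just enough barium hydroxide to precipitate the sulfate, filter, and neutralize with NaOH. If your next step tolerates sulfate, simply use the assayed cake as it is. Your filtration has probably done most of the mono/di separation for you.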